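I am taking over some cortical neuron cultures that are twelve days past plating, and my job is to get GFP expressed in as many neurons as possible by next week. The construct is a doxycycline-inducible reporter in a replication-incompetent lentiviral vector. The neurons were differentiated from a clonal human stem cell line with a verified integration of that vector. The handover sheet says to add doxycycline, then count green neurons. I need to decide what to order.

A green neuron results from two events: the construct gets into the cell, and the cell expresses it. In established cultures, the first can be limiting because the hyaluronan-rich matrix around neurons appears to hold back lentiviral particles. If I were applying particles today, I would think about giving 10–30 U/mL of newly dissolved hyaluronidase with them for at least 48 hours, after checking that human neurons tolerate it.

But these cells descend from a clone that already carried the construct. They inherited it, and no particle has to cross anything. The only thing I am delivering is doxycycline, a small molecule that diffuses readily through the matrix. Digestion would bring no delivery benefit and might alter neurites or synapses.

So the handover sheet is right, and I only need doxycycline and staining reagents. I'll induce at the line's established concentration, replenish it with feeds, and keep an uninduced well for background. Then I'll score GFP among NeuN-positive cells. If some stay dark, I'll look at the induction conditions and possible transgene silencing.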